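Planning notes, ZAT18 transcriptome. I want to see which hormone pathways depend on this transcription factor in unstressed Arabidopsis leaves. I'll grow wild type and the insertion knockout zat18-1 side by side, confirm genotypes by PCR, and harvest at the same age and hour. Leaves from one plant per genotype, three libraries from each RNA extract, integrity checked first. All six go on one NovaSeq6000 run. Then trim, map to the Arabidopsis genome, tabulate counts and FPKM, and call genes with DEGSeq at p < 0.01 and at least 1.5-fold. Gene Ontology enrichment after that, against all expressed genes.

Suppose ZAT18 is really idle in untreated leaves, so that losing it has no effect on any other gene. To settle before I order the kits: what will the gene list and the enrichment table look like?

If ZAT18 does nothing here, what still differs between my samples? They come from two individual plants, each with its own light, watering, leaf development and history of touch or minor injury. Three libraries from one extract repeat only the preparation and sequencing, so I have one biological sample per genotype.

DEGSeq tests against essentially counting noise. My libraries will agree beautifully, and almost any well-expressed gene differing 1.5-fold between those plants will pass. Such differences are common even between neighbours harvested together. Correcting for multiple testing won't remove them, because they are real differences between the individuals.

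Would enrichment filter them out? I don't think so, because plant-to-plant variation is coordinated, especially in defence, wounding and water-stress programmes. Those are the very hormone pathways I'm looking for.

So I should expect a substantial list, roughly hundreds of genes and possibly over a thousand, with convincing enrichment for terms such as jasmonate, salicylic acid, abscisic acid and stress responses. The particular terms and directions would change with another pair of plants, and none would reflect ZAT18 regulation. Before ordering, I'll switch to at least three, preferably four to six, independently grown plants or pools per genotype, make one library from each, and analyse raw counts with DESeq2 or edgeR at a controlled false discovery rate. An idle ZAT18 should then give a nearly empty list.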